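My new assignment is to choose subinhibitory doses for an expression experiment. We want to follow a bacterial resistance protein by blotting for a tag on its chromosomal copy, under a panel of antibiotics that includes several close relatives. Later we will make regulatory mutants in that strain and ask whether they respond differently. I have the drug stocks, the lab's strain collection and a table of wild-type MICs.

It would be quickest to check one drug per class and then trust the table. But close relatives can disagree. In Bacillus subtilis, VmlR with a C-terminal His6 gives full tiamulin resistance and only about an eighth of the normal retapamulin MIC, and both drugs are pleuromutilins. If my construct does something similar, a supposedly gentle dose could stop growth.

So the essential job is to test every drug on the panel. I'll set up replicated twofold MIC series with the untagged parent, tagged strain and knockout alongside one another, in the medium and at the temperature of the real experiment. Each range must extend from under the knockout's MIC to over the parent's. Then I'll calculate cost = parent MIC / tagged MIC, and retained protection = tagged MIC / knockout MIC.

If the tagged strain equals the parent throughout, I keep it.

If it sits close to the knockout, I try a different tag design and put that through the same plates. The same goes for any impaired construct if we turn out to need native activity.

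If it falls between them, I need RNA. Surviving better than the knockout doesn't show that regulation is normal, and neither does a bright band. At a low lincomycin dose, inactive VmlR actually builds up more than the working protein. I'll therefore compare transcript induction in parent and tagged cells at a few subinhibitory concentrations. Disagreement puts me back to trying a redesign, while agreement makes the existing reporter the one to try first.

For a strain I keep, I'll run a dose series of each drug in that strain, record growth and blot at 30 minutes, looking for clear induction with little slowing. Tagged VmlR peaks at around 1–5% of its own lincomycin MIC in LB at 37°C, but I must find my own windows.

Finally, comparing our future mutants with wild type would charge any cost of the tag to the mutation. Their control will be the tagged strain.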